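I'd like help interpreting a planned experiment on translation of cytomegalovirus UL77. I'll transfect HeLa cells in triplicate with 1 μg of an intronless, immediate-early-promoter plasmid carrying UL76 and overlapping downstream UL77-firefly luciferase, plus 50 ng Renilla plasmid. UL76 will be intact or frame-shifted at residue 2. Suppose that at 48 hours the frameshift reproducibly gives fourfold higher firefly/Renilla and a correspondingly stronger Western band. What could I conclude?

Your reporter reflects both the amount of mRNA and its translation, so I would first ask whether the frameshift could raise the message fourfold. The obvious route to altered abundance is nonsense-mediated decay, but an early stop would normally lower the message, making your increase an underestimate. Your transcript is also intronless, so it lacks the exon junction complexes that drive efficient decay. Decay triggered by a long untranslated tail remains possible, but both constructs have a few kilobases after the upstream stop. Better translation might stabilize the mutant message somewhat, though a fourfold difference from this alone seems unlikely.

The competing translational effect can easily be that large. Ribosomes that start intact UL76 travel roughly 300 codons and pass the overlapping UL77 start, leaving little chance to initiate there. After a short frameshifted reading frame, they can resume scanning and reinitiate. As a rough illustration, raising the share that reaches UL77 from 2% to 8% would give your whole effect.

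Losing UL76 protein might also alter general expression, but Renilla should absorb much of that. The stronger Western band confirms that there is more fusion protein, rather than just more active enzyme.

You could conclude that an intact UL76 reading frame reduces downstream UL77 expression about fourfold in this construct, most likely because its translation restricts initiation at UL77. Measuring reporter RNA in DNase-treated samples would let you state the effect per transcript. The result would not establish the precise initiation mechanism or the size of the effect during infection.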